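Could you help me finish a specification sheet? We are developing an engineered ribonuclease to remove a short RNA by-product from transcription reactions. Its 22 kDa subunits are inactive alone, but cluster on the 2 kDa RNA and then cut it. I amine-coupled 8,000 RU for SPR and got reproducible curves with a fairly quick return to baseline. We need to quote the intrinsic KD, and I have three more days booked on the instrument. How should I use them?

A KD taken straight from those curves could make your enzyme look a much poorer binder than it is, possibly by a factor of tens. At that loading, adjacent subunits may cluster and cut the RNA, so the quick decay could be fragments leaving. The error factor is approximately 1 + f × kcat/koff, where f is the proportion of bound RNA in active clusters. Tight binders suffer most. Spend most of your booking on lowering the density.

1. Beforehand, order a non-cleavable version of the RNA. If the enzyme uses the 2′-OH as its nucleophile, make every position 2′-fluoro. Confirm by HPLC that it stays intact with enzyme.
2. Build about six surfaces using twofold protein dilutions from 1 µM down to roughly 30 nM. Check the expected signal with Rmax = immobilised RU × ligand mass/protein mass. For you, 220 RU would give at most 20 RU.
3. Inject both RNAs on all surfaces. For nanomolar affinity, try single-cycle runs covering 0.1 to 200 nM in threefold steps, with 120 s contact and 600 s dissociation.
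4. Plot each 1:1 KD against loading. Cleavage is indicated when only the natural RNA appears to bind more tightly on sparser surfaces. Movement in both calls for checks of mass transport and avidity.
5. Quote the natural RNA's low-density plateau after checking it against the analogue. If no plateau is measurable, quote an upper bound and list the analogue's KD as a stand-in that may bind differently.
6. Confirm with protein held by one biotin on the assembly face opposite the binding pocket, which should hinder clustering.

Use the analogue to compare future variants, and regard values for any cleavable fragments as apparent. Spacing should help because your subunits are inactive alone, but it would not silence active monomers or permanent dimers. The effect has been inferred for just one nuclease, so your own plot must show whether it applies.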